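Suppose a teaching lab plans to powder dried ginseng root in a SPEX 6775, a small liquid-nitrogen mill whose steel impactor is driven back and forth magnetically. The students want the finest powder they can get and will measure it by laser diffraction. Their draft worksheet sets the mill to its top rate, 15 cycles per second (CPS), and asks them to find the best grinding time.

**1. Why might the worksheet miss the finest powder?**

It varies only time. In the larger SPEX 6875D, dried ginseng comes out about twice as coarse at 15 CPS as at 10, and extra grinding does not close the gap. The best rate for the smaller mill is not established, so the students should find it first.

**2. What should they run and measure?**

They should grind equal weighed portions of one batch at 8, 10, 12 and 15 CPS, using four 3-minute cycles. Each rate needs at least two runs, in shuffled order. With identical sizing settings, they should compare the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. They should also compare the 90th-percentile diameter, which follows the coarse particles.

**3. How do they choose the final settings?**

If the finest rate beats 15 CPS by more than the spread between repeats, they adopt it. Otherwise, they keep 15. They then vary duration at the chosen rate and take the shortest time beyond which size stops falling.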